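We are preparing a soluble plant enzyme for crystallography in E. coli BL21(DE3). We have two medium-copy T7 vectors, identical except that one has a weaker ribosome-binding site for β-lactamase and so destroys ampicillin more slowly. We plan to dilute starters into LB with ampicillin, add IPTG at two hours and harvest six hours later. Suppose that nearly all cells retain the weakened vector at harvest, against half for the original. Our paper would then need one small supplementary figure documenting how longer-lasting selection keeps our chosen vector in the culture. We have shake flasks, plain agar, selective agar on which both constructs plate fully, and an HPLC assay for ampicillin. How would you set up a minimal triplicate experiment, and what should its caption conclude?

I would be writing down colonies on selective agar divided by colonies on plain agar. Both constructs plate fully, so I can drop the worry that weaker resistance distorts the count. But that ratio depends on how often plasmid-free cells arise, how quickly they outgrow carriers, and whether ampicillin kills them. Only the last is selection, which is what the caption wants to claim.

Would any drug remain when it matters? I know that β-lactamase is very efficient, and its total amount rises as the culture grows. Even a much weaker producer might clear the flask within a few hours, leaving most of the six-hour induction unprotected. Slower destruction could easily mean that both cultures finish without antibiotic.

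Could retention still differ? Making less of a secreted enzyme might lighten the burden on carriers, so that they compete better after induction. Alternatively, an extra hour of early killing might remove the founders of a later takeover. The vectors differ at just one site, but that site changes both drug destruction and protein load. HPLC alone cannot separate these explanations, because the drug could last longer without causing the retention.

Leaving ampicillin out does separate them. If the weakened vector stays near full retention anyway, selection during the run is unnecessary. If its advantage collapses, selection is doing the work.

So I would grow three independent starters per vector, wash them to remove carried-over drug and enzyme, and split each into LB with and without ampicillin. That makes twelve flasks, induced and harvested as planned, with plating on both agars at inoculation and harvest. From the ampicillin flasks I would take promptly filtered and quenched HPLC samples at zero, one, two, four and eight hours.

I doubt that ampicillin survives to harvest, though I am much less sure whether its early persistence matters. For now my caption reads, “The weakened vector was retained by nearly all colony-forming cells at harvest, compared with half for the original.” I would credit longer-lasting selection only if the drug persists longer and omitting it substantially shrinks that advantage.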